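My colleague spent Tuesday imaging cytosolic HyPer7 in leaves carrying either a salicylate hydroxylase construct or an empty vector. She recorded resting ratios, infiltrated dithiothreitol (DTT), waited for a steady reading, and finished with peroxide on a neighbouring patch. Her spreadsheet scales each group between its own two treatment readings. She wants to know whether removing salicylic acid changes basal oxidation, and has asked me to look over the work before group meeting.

The missing control is mock infiltration, because a steady reading need not be a reduced one. Without salicylic acid, a leaf can respond to DTT by oxidising HyPer7, which would make her hydroxylase group look falsely reduced.

She should read mock and 10 mM DTT side by side after three minutes. Unless DTT reads lower, she needs another floor: cytosolic ascorbate peroxidase, used without DTT and shown to lower the ratio against a control lacking it. Failing that, if the peroxide maxima agree, she should scale both groups to the empty-vector wild-type endpoints and say so.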